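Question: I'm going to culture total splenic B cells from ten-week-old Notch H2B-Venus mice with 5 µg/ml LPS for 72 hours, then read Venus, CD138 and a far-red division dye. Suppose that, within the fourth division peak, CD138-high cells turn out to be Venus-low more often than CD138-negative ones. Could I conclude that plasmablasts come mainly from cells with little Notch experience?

Best answer: Your comparison treats leftover label as a record, across cells in different states. Matching divisions accounts for one way of losing a label. If retention also varies with state, two cells with identical pasts can end up looking quite different.

Here Venus is the record and CD138 marks the state, so you could assign a weak Notch history to descendants of strongly signalled cells.

The pattern you describe is the expected one in this line, and it doesn't support your conclusion. Differentiation may remove H2B-Venus through chromatin reorganisation or faster degradation, though neither is established. Your starting mixture matters too. About half of the Notch-dependent marginal zone cells are already dim, despite high Hes1, and their raised Irf4 and Blimp1 suggest that they are primed to become plasmablasts.

To separate these explanations, sort bright and dim marginal zone founders at the histogram's valley, measure Hes1 and Dtx1 in both, and culture them apart. Compare background-subtracted Venus after n divisions with the starting value divided by 2^n, wherever that prediction exceeds background. A shortfall would suggest extra loss, while more plasmablasts from dim founders would suggest a head start. You may find both.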